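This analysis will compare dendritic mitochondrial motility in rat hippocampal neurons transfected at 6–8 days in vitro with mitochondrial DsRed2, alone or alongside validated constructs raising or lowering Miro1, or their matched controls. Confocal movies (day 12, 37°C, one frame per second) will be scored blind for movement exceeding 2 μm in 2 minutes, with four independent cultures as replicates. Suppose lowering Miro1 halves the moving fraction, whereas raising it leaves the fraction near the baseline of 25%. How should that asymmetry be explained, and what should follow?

Moving a mitochondrion requires Miro1 on its outer membrane, TRAK adaptors, active motors and freedom from local anchors. Removing one component can make it limiting, whereas adding more helps only if it was in short supply. A fall from 25% to about 12% on depletion is therefore fully compatible with no gain on overexpression.

One possible concern is that the imaged cells do not actually carry extra Miro1. However, the constructs are validated and co-transfected plasmids usually enter the same neurons. Most red cells would have to lack functional overexpression to conceal a substantial increase, which is unlikely.

A second is that the score misses a real effect. At 25%, there is ample room to detect newly mobile mitochondria, and one frame per second readily resolves a 2 μm displacement. Mitochondria that already pass the threshold could travel farther without changing the score, but that would leave the conclusion about the moving fraction intact.

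A third is that excess Miro1 has opposing effects, since it also mediates calcium-dependent stopping. Extra recruitment and extra arrest would have to cancel almost exactly, and nothing in these unstimulated cultures favours that over a simple plateau.

The likeliest explanation is that Miro1 is needed for normal dendritic motility, but its endogenous level is already sufficient, so that adaptor supply, motor activity or anchoring limits the moving fraction. The next steps are to rescue the knockdown with resistant Miro1 and relate motility to Miro1 level cell by cell, expecting a rise that flattens near the endogenous amount. The existing movies can supply run lengths, speeds and pause times. Co-expressing TRAK2 or KIF5, with and without extra Miro1, would then test what is limiting, while a calcium-insensitive EF-hand mutant would test for a concealed brake.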